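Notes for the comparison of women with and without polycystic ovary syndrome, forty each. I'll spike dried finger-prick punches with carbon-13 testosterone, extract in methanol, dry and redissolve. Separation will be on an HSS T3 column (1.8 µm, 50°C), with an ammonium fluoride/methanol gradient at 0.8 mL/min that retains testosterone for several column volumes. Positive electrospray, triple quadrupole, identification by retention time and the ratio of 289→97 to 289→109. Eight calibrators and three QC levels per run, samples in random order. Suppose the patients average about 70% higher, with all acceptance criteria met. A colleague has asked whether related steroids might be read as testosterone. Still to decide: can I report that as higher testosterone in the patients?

Let's start with what patients have more of besides testosterone. Androstenedione and DHEA are often raised in this syndrome, so interference from them would not cancel between groups, and calibrators might not reveal it. To explain our result, though, it would have to supply about 40% of the patients' peak.

DHEA shares testosterone's mass, but it ionizes less efficiently and gives these two fragments weakly. Androstenedione is two mass units lighter, so only a small isotope contribution enters our channel. Epitestosterone shares both the mass and the fragments, so the ion ratio alone would not protect us. However, all three normally separate from testosterone on this kind of column with a methanol gradient and proper retention. A hidden contributor would need to co-elute, preserve the ion ratio and rival testosterone's signal, which is unlikely. One injection of those standards would document the separation for your colleague.

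We should also consider the blood itself. Patients may have different lipids, but the co-eluting carbon-13 standard corrects ion suppression. It cannot fully correct extraction from the dried spot or haematocrit effects. Still, methanol releases testosterone from its binding proteins, and a haematocrit difference of a few points would shift results by roughly several percent, far short of 70%. A proportional calibration bias would apply to both groups.

So yes, we can report about 70% higher testosterone in the patients. We should describe it as total testosterone in dried capillary blood, since serum equivalents would need a validated conversion.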